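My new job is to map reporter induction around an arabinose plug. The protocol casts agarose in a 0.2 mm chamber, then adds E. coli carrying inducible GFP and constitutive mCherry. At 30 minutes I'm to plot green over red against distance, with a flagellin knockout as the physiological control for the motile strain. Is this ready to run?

It assumes that cells which can't propel themselves will be present wherever I want a reading. Yet liquid poured around an obstacle probably fails to replace the layer touching it, and Brownian motion is slow to stock that layer with anything cell-sized.

The knockout could thus be absent just where arabinose is highest. Its green-to-red ratio there would be background over background, and I might conclude that motility changes induction.

I'll revise the plan, expecting a vacant strip before the knockout's density levels off. Near the gel, my reference will be swimmers that aren't responding: the motile reporter strain around buffer-only plugs. I'll image four plugs per condition at 30 minutes, count cells in 10 µm bands from the actual gel boundary, and discard ratios from bands with too few. The knockout can be a control only where it is present.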